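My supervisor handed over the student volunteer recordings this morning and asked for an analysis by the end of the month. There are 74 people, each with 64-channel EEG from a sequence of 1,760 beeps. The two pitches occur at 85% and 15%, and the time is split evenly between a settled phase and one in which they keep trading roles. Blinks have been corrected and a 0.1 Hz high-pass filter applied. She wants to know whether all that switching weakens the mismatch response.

Most people would start by keeping only tones that follow five repeats, to be sure the listener has formed a prediction. I was about to do the same, but I should work out the cost.

For N independent tones, a minimum run of k gives about N(pᵏq + qᵏp) deviants. With N = 880, p = 0.85 and q = 0.15, five leaves 59 per phase before rejection. Two leaves 112.

My question involves four averages, so each person's contrast has standard error σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), where σ is single-trial noise and each n is a trial count. That comes to 0.26σ under five and 0.19σ under two, and leftover drift makes σ large. The overall mismatch is big enough to survive either way. Its change between phases may not be, and a beautiful grand average could tempt me to believe a false negative.

I will therefore commit to the following before looking at results.

1. My primary deviants will be pitch changes preceded by at least two identical beeps, in both phases.
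2. My standards will be the third beep in each run, which keeps the minimum history equal and the counts close.
3. I will tally all four cells from the actual sequences and again after cleaning, since the formula is approximate.
4. I will compute each person's settled mismatch minus their switching mismatch and test it across people, including central electrodes around and slightly before 200 ms.
5. I will rerun with five and compare effect sizes and confidence intervals. A similar but less precise estimate would suggest low power.
6. I will equate preceding run lengths between phases, in case simple repetition produces the difference.

A harsher filter might help too, but it could reshape components, so I prefer keeping trials. The case for two rests on one paradigm in young men, which is a good reason to show her both analyses.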